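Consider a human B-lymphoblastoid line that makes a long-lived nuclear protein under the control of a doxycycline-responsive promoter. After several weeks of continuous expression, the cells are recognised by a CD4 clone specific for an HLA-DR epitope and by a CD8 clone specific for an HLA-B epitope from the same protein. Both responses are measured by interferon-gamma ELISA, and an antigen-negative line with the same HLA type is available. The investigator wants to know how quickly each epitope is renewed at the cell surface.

Renewal is best measured by clearing the epitopes from cells that already present them and timing their return. Adding doxycycline to uninduced cells answers a different question. Class II draws slowly on accumulated protein, so recognition of a stable nuclear antigen can take a couple of days to begin and a week or more to level off.

Although class II is considered resistant to the usual acid wash of one to three minutes, a longer, cold treatment can remove recognition of both classes. Keep expression on throughout.

1. Wash the cells in PBS. Resuspend them gently in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for **20 minutes on ice**.
2. Neutralise with excess complete medium and wash several times.
3. Fix one aliquot at once. Reculture the remainder beside unstripped cells, sampling both during the first day and for several days afterwards.
4. Fix every sample in 1% paraformaldehyde for 10 minutes, quench in 0.2 M glycine for 10 minutes, and wash. Otherwise, renewal continues during the assay.
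5. Begin with 100,000 targets and 2,000 T cells per well, and measure interferon-gamma after 18 hours. Confirm by peptide titration that responses are below saturation.
6. For each time, calculate (stripped − background)/(unstripped − background), using the antigen-negative line as background.

The first value should be near zero for both clones. If it is not, adjust the exposure before interpreting recovery. Check viability after treatment and reculture, and confirm that stripped cells pulsed with peptide still stimulate each clone.

To trace the source of new epitopes, switch expression off and strip both immediately and 48 hours later. Expect transient class I recovery after the first strip and little after the second, whereas class II recovers substantially while the protein persists.

The assay reports recognition, not physical peptide removal. Support is limited to a few DR and DQ epitopes in lymphoblastoid lines, so validate each new epitope and cell type.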